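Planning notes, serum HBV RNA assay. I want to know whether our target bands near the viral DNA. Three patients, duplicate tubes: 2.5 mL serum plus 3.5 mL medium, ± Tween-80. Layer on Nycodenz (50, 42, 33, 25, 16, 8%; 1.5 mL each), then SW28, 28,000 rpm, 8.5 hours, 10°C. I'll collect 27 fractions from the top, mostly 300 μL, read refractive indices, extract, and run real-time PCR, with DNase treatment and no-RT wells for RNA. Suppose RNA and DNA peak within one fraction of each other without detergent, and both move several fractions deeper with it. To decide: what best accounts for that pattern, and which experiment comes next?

The best explanation is that the RNA sits in enveloped, virion-like capsids. Next, immunoprecipitate the peak fractions with anti-HBs, anti-HBc and control IgG, ± detergent, and quantify RNA and DNA.

Removing a lipid envelope leaves a denser capsid, which explains the shared shift. Could the gradient be too coarse to distinguish the carriers? Each 300 μL fraction spans roughly 0.01 g/mL, and the shift itself shows that enveloped and stripped particles separate by several fractions. RNA in naked capsids would already band deeper without detergent, so resolution is adequate. Anti-HBs should capture the RNA before treatment, and anti-HBc should capture it mainly afterwards.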